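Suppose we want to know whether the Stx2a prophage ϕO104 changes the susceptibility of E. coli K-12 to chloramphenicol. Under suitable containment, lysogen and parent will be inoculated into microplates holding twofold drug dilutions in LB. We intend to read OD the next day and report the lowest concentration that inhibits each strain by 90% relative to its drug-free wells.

Final OD equals peak OD minus any later loss. Some such lysogens grow normally in drug-free LB, then crash to roughly 10–30% of the parent's 24-hour OD. Inhibition is calculated from blanked readings as 1 − OD(drug)/OD(control), so a crashed control shrinks the denominator, while a crashed treated well would mimic inhibition.

Separating growth from loss therefore requires curves. Record both strains in triplicate for 24 hours, including drug-free wells. If only the lysogen falls clearly from its peak, discard the endpoint calculation and compare inhibition over a shared interval before the decline.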